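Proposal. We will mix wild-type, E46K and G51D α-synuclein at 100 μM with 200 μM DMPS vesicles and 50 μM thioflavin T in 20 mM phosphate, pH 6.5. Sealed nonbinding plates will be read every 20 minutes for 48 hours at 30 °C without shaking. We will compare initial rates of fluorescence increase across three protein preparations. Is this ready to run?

Review. I paused over giving proteins of different speeds the same short window, since a sluggish response can pass for an absent one. Neurons in thick, cool slices, for example, can seem resistant to a blocker that simply needs longer to act. On these vesicles, slow variants can idle or pause for 200–300 hours and then exceed the wild-type signal fiftyfold, so ranking their eventual brightness takes at least 400 hours.

That error, however, requires an early observation to stand in for a final outcome. Your quantity is the initial rate, for which short runs are suitable. If G51D stays at baseline, an initial rate below detection is the correct result, and a rise in the second week would not revise it. Run the 48 hours as proposed and compare the early slopes.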